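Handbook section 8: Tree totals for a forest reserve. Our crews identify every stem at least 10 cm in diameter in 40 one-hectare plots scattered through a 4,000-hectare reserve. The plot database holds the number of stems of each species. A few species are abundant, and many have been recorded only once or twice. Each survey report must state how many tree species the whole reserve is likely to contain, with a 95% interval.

1. Record the observed species count s, stem count n, sampled area a and reserve area A. The uncertainty depends on how much was actually surveyed, so all four are needed.

2. Check that abundances follow a logseries, because the projection assumes it. Species seen once should be about twice as numerous as those seen twice. Confirm with a chi-squared test.

3. Solve s = α ln(1 + n/α) numerically for the diversity parameter α. Set ω = aα/n, and estimate the total as S = α ln(1 + A/ω).

4. Calculate U = S − s, x = a/(a + ω) and X = A/(A + ω). Then use:

   Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

   Report S ± 1.96√Var(S). The first term covers chance variation in the number of unseen species, and the second covers parameter uncertainty.

   This step matters most. Do not substitute Fisher's classical variance for a species count. It levels off near α ln 2, and at reserve size it takes no account of the 99% we never surveyed. At our coverage, the real standard error is about three to five times larger, even if the logseries is exactly right.

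5. Simulate to check the calculation. Repeatedly draw a species count from Binomial(S, p), with S rounded and p = ln(1 + a/ω)/ln(1 + A/ω). Give each species an abundance k ≥ 1 with probability proportional to xᵏ/k, and refit. The spread of estimates should match your standard error, and about 95% of intervals should cover S. Nonparametric richness estimators cannot serve as a check, because they give lower bounds.

6. Label the result as conditional on the logseries. The interval excludes model error and spatial clumping, and a good fit in the plots cannot establish the fit across the reserve. Field validation extends only to doubling the sampled area.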